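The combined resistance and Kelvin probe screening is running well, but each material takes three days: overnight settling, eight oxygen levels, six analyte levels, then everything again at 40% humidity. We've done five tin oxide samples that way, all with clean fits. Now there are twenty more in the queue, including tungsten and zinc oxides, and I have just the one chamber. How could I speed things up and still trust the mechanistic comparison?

I'd move the settling out of the chamber, screen everything in dry gas, and save the full protocol for representatives and finalists. Be careful about cutting oxygen levels, though, because five clean tin oxide fits don't establish that other oxides calibrate linearly. Flame-made, undoped γ-WO3 can give a nonmonotonic relation between resistance and work function even in dry O2/N2, possibly through molecular oxygen adsorption. Tungsten oxide can also exchange lattice oxygen. A sparse calibration could hide either effect and give false electron affinity changes.

Start by refitting your existing data with four oxygen levels spanning the range and three analyte levels. If the slopes and affinity changes agree with the full fits, well within the differences you care about, use that short program for the remaining tin oxides. Check the time traces too, and trim each dwell to where both resistance and CPD have settled.

Next, run one tungsten oxide and one zinc oxide through the full protocol, stepping oxygen both up and down. Shorten a family's program only if log resistance against CPD is straight, retraces, and gives the same slope in its upper and lower halves. Treat a new phase or dopant as needing all eight levels. If a calibration is reproducibly curved or nonmonotonic, report it unfitted and move on. Keep all six analyte levels for that sample, since the series at constant oxygen can still be log-linear. Compare that slope with the other materials' analyte slopes as a guide to transduction, though it won't give affinity changes by itself.

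Meanwhile, precondition the next chips in a simple heated flow tube, at the same temperature and in the same dry air. They should then need only a few hours after transfer, which you can verify with a known sample. Automate the steps to run overnight, and always do dry before humid, since drying down is slow. A single humid baseline and analyte step at the end will flag materials that deserve the full humid series, but humid affinity values still need their own calibration.

At about a day per short run, fourteen short and six full runs take 32 days instead of 60. Allow a few more to rerun one tin oxide every five or six samples, so probe drift doesn't masquerade as a material difference.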